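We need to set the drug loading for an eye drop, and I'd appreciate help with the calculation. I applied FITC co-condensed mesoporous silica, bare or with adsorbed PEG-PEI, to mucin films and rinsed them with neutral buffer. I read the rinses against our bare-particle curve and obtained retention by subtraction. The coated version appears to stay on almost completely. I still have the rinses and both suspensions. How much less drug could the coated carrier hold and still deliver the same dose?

Hold off on reducing the loading, because your retention figure may be greatly inflated. PEG-PEI can cut these particles' fluorescence something like 5- to 20-fold, despite the brightening you might predict from its charge. Your curve would then miss most of the coated material in the rinses, and subtraction would assign it to the mucin.

Reassay the rinses as follows. Prepare dilutions of each applied suspension in matching rinse medium. Adjust these, the rinses and blanks to 1 M NaOH and rock overnight to break down the silica. Record emission at 520 nm with excitation at 490 nm, and use that formulation's line to obtain concentration as (signal − blank)/slope.

The retained fraction is 1 − (rinse concentration × rinse volume)/applied mass. For equal applied silica and similar drug release, multiply the bare carrier's loading by bare retention over coated retention.

Since the dimming range rests on little evidence, also compare your two suspensions at identical silica concentration and gain, before and after digestion. A gap that closes points to the dye's environment, and one that persists suggests label was lost.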